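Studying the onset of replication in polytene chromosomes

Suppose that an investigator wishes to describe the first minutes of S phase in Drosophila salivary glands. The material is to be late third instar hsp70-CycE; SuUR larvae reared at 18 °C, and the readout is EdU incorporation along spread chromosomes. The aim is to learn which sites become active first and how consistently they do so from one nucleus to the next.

Such preparations are made by inducing Cyclin E with heat, which drives nuclei into S phase, and then supplying EdU briefly to mark ongoing synthesis. Each nucleus gives one snapshot, so a slide's value depends on how closely together its nuclei began.

Pulse temperature governs this. The conventional 37 °C produces straggling entry, with labeling complete only after some two to three hours. At 35 °C, the first nuclei enter by 70 minutes and all are replicating by 90. The reason is unsettled; one candidate is that cells emerge unevenly from a block to transcription at the higher temperature.

A fully labeled gland can still contain widely different stages, so replication patterns should be scored too. Unshocked larvae of matching age show the natural background.

To prepare early S phase, select larvae shortly before pupation and hold them at 35 °C for 30 minutes. Return them to room temperature, and dissect after 70 minutes for the first entrants or 90 minutes for complete labeling. Incubate the glands in 4 µM EdU for 7–10 minutes and fix without delay.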